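Mixing plasmids before transfection is supposed to give each cultured cell a full set of working genes. With three or more, many cells express an incomplete set, and nobody knows why. Averaging over all marker-positive cells then understates the output of complete ones. In general, including cells that a treatment missed dilutes its measured effect.

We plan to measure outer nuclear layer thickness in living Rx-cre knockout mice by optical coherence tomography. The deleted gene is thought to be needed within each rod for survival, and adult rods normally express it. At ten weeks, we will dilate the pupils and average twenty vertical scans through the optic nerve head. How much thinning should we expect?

Thickness adds together many cells, all presumed altered, so any unaltered ones will prop up the reading.

| Transfection | Retinal scan |
|---|---|
| One positive marker | Knockout genotype |
| Incompletely expressing cells | Rods retaining the gene |
| Understated output | Understated thinning |

Suspect milder thinning than full deletion would cause, which could suggest that many rods manage without the gene.

The retina adds something the dish cannot predict: Rx-cre can delete fully on the nasal side and only in patches elsewhere. A vertical scan, like a dorsoventral section, bypasses that side. Scan nasotemporally, record which eye is imaged, and report nasal thickness separately at eccentricities matched to controls. Since scans cannot show deletion and the pattern comes from one colony, mark the eyes before removal and stain nasotemporal sections for the target protein, checking whether the remaining rods still express it.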